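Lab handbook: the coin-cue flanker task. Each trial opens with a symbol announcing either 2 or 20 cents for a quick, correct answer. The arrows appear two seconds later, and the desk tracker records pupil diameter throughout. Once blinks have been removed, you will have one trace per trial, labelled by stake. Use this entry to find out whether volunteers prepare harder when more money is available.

1. Keep −700 to +300 ms around arrow onset, because effort arrives just in time and the pupil lags. Stop at +200 ms if the arrows could trigger a light reflex.
2. Regress diameter on time for each volunteer's average at each stake, then compare slopes. Steeper dilation suggests more preparation.
3. Keep mean size against a pre-cue baseline secondary. Little size difference has accumulated by onset, so it can miss the reward effect entirely.
4. Shift the window slightly and confirm the effect's direction holds, because evidence for these boundaries is thin.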